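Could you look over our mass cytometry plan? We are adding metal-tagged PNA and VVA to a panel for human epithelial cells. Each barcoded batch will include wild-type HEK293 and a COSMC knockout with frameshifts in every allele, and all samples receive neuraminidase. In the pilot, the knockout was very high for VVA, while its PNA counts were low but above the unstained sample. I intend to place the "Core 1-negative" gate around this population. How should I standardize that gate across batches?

Anchor the gate on a C1GALT1 knockout of the same HEK293 line. Your present reference may still make some Core 1, because COSMC2, a homolog once presumed to be a pseudogene, appears to serve as an inefficient backup chaperone for the synthase C1GALT1. A gate drawn around those cells could classify weakly positive samples as negative. Neither the frameshifts nor the high VVA counts exclude this.

1. Barcode wild type, your clone and a verified C1GALT1 knockout. Treat them together with neuraminidase to uncover sialylated Core 1, then stain with both lectins.
2. Reserve aliquots for omitting the lectins and for competing them with sugar. Competition shows that binding depends on carbohydrate, but you need the synthase knockout to see how much is unrelated to Core 1.
3. Using untransformed mean PNA counts, calculate (COSMC knockout − C1GALT1 knockout) / (wild type − C1GALT1 knockout). This is relative lectin binding and does not give the fraction of glycans extended.
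4. Expand the low end of the axis. A small group as bright as wild type suggests mixed cells. A slight shift of the whole population fits either backup synthesis or cross-reactivity, and an excess over the synthase knockout favors the former.
5. To identify the source of any excess, disrupt COSMC2 in your clone with guides and genotyping primers that distinguish it from COSMC. A drop to background implicates COSMC2. Expressing it in PNA-negative, COSMC-deficient cells should bring some staining back.

The evidence for this backup is limited to lectin staining in a few lines, so let your controls decide whether it operates here. Include the synthase knockout in every batch, and meanwhile label your existing clone "Core 1 strongly reduced."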